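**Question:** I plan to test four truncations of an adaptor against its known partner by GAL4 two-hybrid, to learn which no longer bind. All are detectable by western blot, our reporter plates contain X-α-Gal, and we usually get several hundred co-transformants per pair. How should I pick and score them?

**Best answer:** Most people would worry about truncations not being expressed, but your blots cover that. Think instead about reducing hundreds of colonies to one answer. When only part of a population carries a signal, the remainder can swamp it. In one dementia, for example, an antibody recognising both mature and immature forms of an enzyme can hide the loss of the mature form.

Your colonies may be a mixture too. Genuine partners can switch on the reporters in only 5–20% of them, so a pool looks feeble and six picks may all fail. You would then blame a deleted region wrongly.

Grid 100 individual colonies per pair, since negatives matter here, onto reporter medium and medium selecting only for the plasmids. Do likewise for both empty-vector controls. At three to five days, report blue, growing patches over viable colonies. An excess that repeats in another transformation counts as an interaction, while 0/100 means "not detected".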